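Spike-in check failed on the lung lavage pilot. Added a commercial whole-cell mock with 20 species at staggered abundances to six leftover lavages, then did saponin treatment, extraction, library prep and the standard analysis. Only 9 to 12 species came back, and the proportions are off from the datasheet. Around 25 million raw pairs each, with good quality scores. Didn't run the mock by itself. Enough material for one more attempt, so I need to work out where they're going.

My best bet is the saponin step. Preserved mock cells often have damaged membranes, so saponin can lyse them, especially the Gram-negatives, and their DNA is lost with the host's. Next likeliest is too few microbial reads for the rare members, then incomplete lysis, database gaps or strict human read filtering.

Before using more material, map your existing reads, from before and after human read removal, to the 20 reference genomes and compare with the datasheet's genome copy proportions.

1. If Gram-negatives are depleted even at high input, suspect saponin. Reduce the concentration or exposure, or omit it.
2. If only the rarest are missing, suspect depth. At 99% host, a 0.02% member gets about 50 pairs at best. Spike more or use an even mock.
3. If tough Gram-positives or yeasts are low, strengthen the bead beating.
4. If missing species have reads across their genomes, check database names and reporting thresholds.
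5. If their reads drop at human read removal, check for Bowtie2's --very-sensitive-local mode, which accepts short matches and may push scarce species below detection. Reprofile after default end-to-end filtering to see if they return.

For the last attempt, pool and split the lavage. Spike one aliquot before saponin, one after depletion and nuclease removal, and one left untreated. Include mock alone, with and without saponin, and a blank. Check host and bacterial DNA by qPCR before sequencing.

If saponin is responsible, spike after depletion in future. If native bacteria also drop, as they can in frozen lavage, skip depletion and sequence deeper.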